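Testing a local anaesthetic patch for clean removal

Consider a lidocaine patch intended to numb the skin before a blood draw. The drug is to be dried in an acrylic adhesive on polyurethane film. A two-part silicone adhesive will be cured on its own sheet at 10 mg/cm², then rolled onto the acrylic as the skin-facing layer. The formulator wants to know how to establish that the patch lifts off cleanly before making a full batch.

Most people would roll the finished layers together and test only that construction. Yet in pirfenidone patches, Liveo MG 7-9850 silicone joined this way to DURO-TAK 87-2852 acrylic stays behind on peeling. Curing liquid silicone on the acrylic, thickly enough, prevents this. If the lidocaine materials behave alike, rolling will leave adhesive at the needle site.

Make four kinds of strip from one dried acrylic sheet. Give two rolled-on silicone at about 10 and 20 mg/cm². Spread freshly mixed, degassed silicone on the others at matching weights and cure it in place. For the Liveo product, use 80 °C for 20 minutes. Press each onto a glove, peel, and inspect.

If rolled strips hold, confirm on excised skin and keep rolling. Otherwise, try the liquid route first, assaying lidocaine after heating.

"How much can I trust that, and what if it smears too?" a student asks.

Success with lidocaine is unproven, so let the strips decide. If only the thin coat fails, use the thick one. If both smear, cure an equally thick layer on inert film. Correct mixing or heating if that cures poorly, and dry the acrylic longer if it cures well.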